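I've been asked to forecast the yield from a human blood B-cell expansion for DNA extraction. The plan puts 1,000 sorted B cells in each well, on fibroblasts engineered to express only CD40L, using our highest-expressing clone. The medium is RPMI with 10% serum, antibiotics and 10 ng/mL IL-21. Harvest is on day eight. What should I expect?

One stimulus is at its maximum, so I should ask what accompanies it. A strong push to divide can backfire alongside a second signal, perhaps because that signal starts something for which cells must stop cycling. In these cultures the troublesome partner is IL-4. Even 1 ng/mL can cut viability and yield, and high CD40L deepens the cut, which is why IgE cultures start better on plentiful weak feeders.

That antagonism needs IL-4 to be there. Our only added cytokine is IL-21, and the feeders carry no cytokine transgene. Under those conditions, high CD40L expression carries no viability penalty.

I'll use the strong clone and the medium as written. My forecast is up to roughly a hundredfold expansion, or about 100,000 cells in a very good well, depending on the donor.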